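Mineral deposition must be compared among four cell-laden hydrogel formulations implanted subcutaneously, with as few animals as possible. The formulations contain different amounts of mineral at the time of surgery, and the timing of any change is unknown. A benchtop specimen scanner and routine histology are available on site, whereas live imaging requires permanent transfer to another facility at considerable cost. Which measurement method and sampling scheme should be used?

Use ex vivo micro-CT on the benchtop scanner, with all four formulations in every animal and staggered terminal harvests. Scan each construct before implantation and again at explant, so that it serves as its own baseline despite the different starting mineral.

Rotate formulations among four well-separated dorsal sites. Begin with two animals each at weeks 1, 3, 5 and 8 to locate the change and estimate variability. Sample early because, without an inducer such as BMP-2, mineral formed in culture can be largely resorbed from about week 5, leaving all four looking alike, though timing may differ by gel. With BMP-2, use weeks 2, 4, 8 and 12. Then size the main comparison at the one or two most informative times. About six animals per time is a reasonable planning figure.

Take baseline scans in sterile, sealed tubes of medium at low dose, keeping identical settings and a hydroxyapatite phantom for the explants. Check on spare gels that scanning leaves viability intact; otherwise, use batch-matched gels for the baseline. Compare absolute change in total mineral content, with animal as a blocking factor. Percentage change exaggerates gains in low-mineral gels, and density alone is confounded by shrinkage.

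Afterwards, process the same explants for H&E and undecalcified von Kossa staining to distinguish bone from passive calcification. Add cell-free controls if the deposition must be attributed to the cells.

Live imaging would use fewer animals and justifies the transfer if individual trajectories are essential, or if diffusible factors force one formulation per animal. Otherwise, calcein and alizarin complexone injections at different times add timing information cheaply.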